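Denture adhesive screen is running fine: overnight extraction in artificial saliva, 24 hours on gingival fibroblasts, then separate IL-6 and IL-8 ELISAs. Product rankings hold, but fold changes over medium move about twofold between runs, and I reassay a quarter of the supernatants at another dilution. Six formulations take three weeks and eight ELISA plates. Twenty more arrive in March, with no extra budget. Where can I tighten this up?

I'd stop using fold change over medium and screen on one cytokine at one extract concentration. Stable rankings with drifting fold changes usually mean that a small, noisy baseline is moving the ratio. Check this in your existing data by expressing each result relative to one formulation common to every run. If the runs converge, you have your fix.

From now on, include a saliva blank, a reference adhesive and about 1 ng/mL IL-1 beta from single-use aliquots on every culture plate. Saliva containing mucin and enzymes can itself raise both cytokines in gingival fibroblasts without affecting viability, so use one batch at the same percentage in samples and blank, and lower that percentage if the blank sits well above medium. Subtract the blank and report percent of the reference adhesive, choosing one that responds strongly. Bank enough fibroblasts at one passage before March, and fix the serum lot, seeding density and extraction ratio.

Next, plot your old IL-6 results against IL-8. If they rank products alike, keep whichever has the better separation from the blank, and choose the extract concentration that best distinguishes products without toxicity. Use those data to pick the supernatant dilution that puts most samples mid-curve, too. If none covers the range, run two dilutions about tenfold apart in single wells instead of duplicates, which should remove most reassays.

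Then run all twenty together in 96-well plates, with three independent extractions on separate days. Pool triplicate culture wells for the ELISA, since the independent runs are your real replicates, and freeze spare aliquots. Twenty samples at two wells each, plus standards and controls, fit on one plate, so the screen takes three plates. Another two or three cover the second cytokine and dose responses for the highest and borderline products. If the cytokines disagree, keeping both still takes only six plates for the screen.

Run resazurin or MTT on the cells after collecting the supernatant, because a toxic adhesive can look reassuringly quiet, and retest anything below 70% viability at a lower concentration. Try the new format once on your current six before March to confirm that the ranking survives.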